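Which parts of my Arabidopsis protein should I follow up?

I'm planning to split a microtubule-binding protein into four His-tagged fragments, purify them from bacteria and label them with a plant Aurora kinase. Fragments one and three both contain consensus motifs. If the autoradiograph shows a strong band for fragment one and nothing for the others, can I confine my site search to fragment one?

Keep fragment three, and assay it beside a shorter piece that retains its motifs. Match the loading, and include a known substrate plus kinase-dead, tag-only and no-substrate controls.

A bacterial fragment can be blank even though part of it labels efficiently alone. That is known from one kinesin fragment pair with Aurora B, so check whether it holds for your plant protein. Fragment one's brightness doesn't exclude sites elsewhere.

If only the known substrate labels, demote region three without excluding it. If the short piece labels, pursue its sites as candidates until native protein confirms them.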